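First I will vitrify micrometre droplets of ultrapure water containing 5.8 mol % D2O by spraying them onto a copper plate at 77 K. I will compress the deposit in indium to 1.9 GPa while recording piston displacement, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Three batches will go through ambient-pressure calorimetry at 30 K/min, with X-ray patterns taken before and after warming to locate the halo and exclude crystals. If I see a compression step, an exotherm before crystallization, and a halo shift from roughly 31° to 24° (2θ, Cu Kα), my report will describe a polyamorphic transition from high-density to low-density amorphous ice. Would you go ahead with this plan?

Will the droplets actually vitrify? Water needs cooling at roughly a million kelvin per second. With a thermal diffusivity near 10⁻⁷ m²/s, heat leaves a flattened droplet one micrometre thick in about ten microseconds, so a 200 K drop gives around ten million kelvin per second. That is sufficient, and any small fraction of ice would itself amorphize under cold compression to 1.9 GPa.

Could the sample crystallize during the pressure treatment? The crystallization temperature of dense amorphous ice rises with pressure, and 175 K at 1.9 GPa lies below it, where annealing gives the very-high-density form. Decompression at 140 K to 0.15 GPa then relaxes this to expanded high-density ice, stopping short of conversion to the low-density form. If crystals did appear, the first X-ray pattern would show sharp reflections, so they would not be mistaken for glass.

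What about the heavy water? Hydrogen exchange turns most of it into HDO, dispersed through the same network. Full deuteration moves these transitions by only a few kelvin, so 5.8 mol % should move them by a few tenths. It supplies no separate solute phase that could produce a misleading thermal signal.

Then could the exotherm be mere relaxation within one amorphous state? Using Bragg's law with a wavelength of 1.54 Å, I get a characteristic spacing of about 2.9 Å at 31° and 3.7 Å at 24°. A halo is no direct measure of density, but that change is far too large for ordinary relaxation, and the positions match the high-density and low-density forms. Ice I also diffracts near 24°, but it would give narrower peaks, with companions near 40° and 47°. A broad halo after the first exotherm, followed by separate crystallization, would show that the product was still amorphous. The piston step adds independent evidence of the earlier densification, and three batches test repeatability.

Yes, I would go ahead as planned. I am confident that those observations would support the polyamorphic transition you intend to describe.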